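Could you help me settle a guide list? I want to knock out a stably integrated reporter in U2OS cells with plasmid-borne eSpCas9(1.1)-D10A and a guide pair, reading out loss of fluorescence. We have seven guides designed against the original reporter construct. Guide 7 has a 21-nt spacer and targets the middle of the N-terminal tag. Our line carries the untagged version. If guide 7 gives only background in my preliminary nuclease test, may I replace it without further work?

Yes, and you can skip its nuclease test too. Guide 7 targets the tag, which your cells do not carry. A nickase needs a matching target and a PAM just as a nuclease does, and no partner can supply them.

I would answer differently for an expressed guide that cut poorly at an intact site. Those guides, including ones with 21-nt spacers, can give good knockout in a D10A pair, so a nuclease result is too little to reject them on. Guide 7 has nowhere to bind in your reporter, and the ordinary decision to replace it is right.

1. Align the other six guides to the reporter version in your line, confirming each target and PAM.
2. Design a replacement within the fluorescent protein's coding region. Put it on the opposite strand from an existing guide, within about 100 bp, with the PAMs pointing away from each other.
3. Measure fluorescence loss for the valid pairs with your nickase, including a non-targeting control, and take the most active pair.

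Remove guide 7 from the list and order its replacement now.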